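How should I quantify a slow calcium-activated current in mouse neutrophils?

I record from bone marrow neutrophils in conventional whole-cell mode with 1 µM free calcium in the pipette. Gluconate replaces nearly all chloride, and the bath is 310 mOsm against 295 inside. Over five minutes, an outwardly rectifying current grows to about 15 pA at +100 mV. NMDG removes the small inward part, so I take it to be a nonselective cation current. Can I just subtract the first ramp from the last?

The telling detail is outward rectification that builds for minutes after break-in, with no anion channel blocker present. Dialysis alone activates the neutrophil's LRRC8A-dependent anion current. Although it is called swelling-activated, it develops even in shrinking cells, so your extra 15 mOsm will not prevent it. Gluconate also passes through, with about 0.16 times the permeability of chloride. Your subtraction would count gluconate entering as cations leaving, and the NMDG result does not identify the outward carrier.

I would repeat the recordings this way.

1. Above all, keep 100 µM NPPB in the bath from start to finish. DCPIB at 10–20 µM is an alternative. Skip tamoxifen, which acts slowly and then makes cells leaky.
2. Retain gluconate on both sides, with pipette ionic strength around 150 mM. Calculate it as ½Σcz², where c is each ion's concentration and z its charge. Swapping salt for sugar can multiply the anion current severalfold.
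3. Add 100 µM free Zn²⁺ against proton current. It leaves the anion current untouched. Gluconate binds zinc and calcium, so increase their totals.
4. Check that the blocker spares your channel, ideally by raising calcium in amphotericin perforated patch. That configuration essentially avoids the anion current, but it cannot deliver your calcium buffer, and the NADPH oxidase may turn on spontaneously.
5. Follow pilot cells for the whole recording period. Be suspicious of a growing component that activates instantly, has no tails and sags above about +90 mV. A lack of sag does not clear it.
6. Replace bath gluconate with chloride at constant free divalents, correcting junction potentials. If outward current rises, some anion conductance remains.

The evidence that NPPB is needed in gluconate is qualitative, so measure the residual in your own solutions. With only 15 pA in total, a few picoamperes matter.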